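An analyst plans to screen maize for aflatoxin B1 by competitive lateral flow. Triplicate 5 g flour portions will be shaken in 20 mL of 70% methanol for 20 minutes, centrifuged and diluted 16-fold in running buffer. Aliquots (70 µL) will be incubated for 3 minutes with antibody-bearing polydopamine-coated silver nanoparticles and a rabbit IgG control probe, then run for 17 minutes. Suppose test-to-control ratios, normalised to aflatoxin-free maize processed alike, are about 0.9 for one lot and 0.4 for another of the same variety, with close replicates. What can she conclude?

In a competitive strip, aflatoxin occupies the labelled antibody and prevents its capture at the test line, so more toxin gives a lower ratio. The independent control probe helps correct for differences in flow. Methanol or maize components could also weaken binding, but dilution leaves only about 4% methanol, which antibodies generally tolerate. Both lots are also the same variety and are normalised to maize processed alike, so these effects are very unlikely to explain such a large, reproducible gap.

She can conclude that the lot reading 0.4, with about 60% inhibition, screens positive and contains clearly more aflatoxin, measured as B1 equivalents. The lot reading 0.9 is close to the blank and contains little or none detectable. Because the response is nonlinear, concentrations require a standard curve, with each ng/mL in the diluted extract corresponding to 64 µg/kg of flour at full recovery. The 0.4 lot is the one to hold for quantification against the applicable limit.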